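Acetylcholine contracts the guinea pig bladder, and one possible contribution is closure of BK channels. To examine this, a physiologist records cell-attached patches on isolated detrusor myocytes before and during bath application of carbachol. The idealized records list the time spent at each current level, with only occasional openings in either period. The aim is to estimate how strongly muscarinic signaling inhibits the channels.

Begin with what the record measures. If j channels are open for time t_j within a total time T, activity is NPo = Σ(j × t_j)/T.

As a simple model at constant voltage, write NPo = A(c) × (1 − f). Here A increases with cytosolic calcium c, and f is fractional inhibition. Carbachol changes both terms, so

NPo(after)/NPo(before) = [A(c_after)/A(c_before)] × (1 − f).

If calcium increased A fivefold while f was 0.8, the ratio would be one despite strong inhibition. Isolating f therefore requires equal calcium in both periods.

Low calcium would satisfy that condition, but A would approach zero, leaving almost nothing to count. It might also shrink f, because enzymes such as cytosolic phospholipase A2 require calcium. Calcium should therefore be fixed high before carbachol is added, which gives this procedure.

1. Make the bath (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose, and the pipette solution 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES, both at pH 7.4.
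2. Record a cell-attached baseline at room temperature and a pipette potential of 0 mV.
3. Apply 1 µM ionomycin until activity levels off, then include carbachol. Allow three to five minutes per period initially, and longer if adjacent segments disagree.
4. Since the calcium terms now cancel, compute f = 1 − NPo(carbachol plus ionomycin)/NPo(ionomycin).
5. Test the assumptions. Imaging should show no extra calcium rise, and unitary amplitude should indicate steady voltage. Measure rundown with ionomycin plus vehicle, and retain carbachol-only cells for comparison.
6. Pretreat other cells with atropine to test receptor dependence, using their own atropine-plus-ionomycin plateau as the denominator.

The experimental basis is narrow and comes from renal vessels, so these checks are essential in bladder. The resulting f applies to imposed high calcium and need not equal inhibition during normal contraction.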